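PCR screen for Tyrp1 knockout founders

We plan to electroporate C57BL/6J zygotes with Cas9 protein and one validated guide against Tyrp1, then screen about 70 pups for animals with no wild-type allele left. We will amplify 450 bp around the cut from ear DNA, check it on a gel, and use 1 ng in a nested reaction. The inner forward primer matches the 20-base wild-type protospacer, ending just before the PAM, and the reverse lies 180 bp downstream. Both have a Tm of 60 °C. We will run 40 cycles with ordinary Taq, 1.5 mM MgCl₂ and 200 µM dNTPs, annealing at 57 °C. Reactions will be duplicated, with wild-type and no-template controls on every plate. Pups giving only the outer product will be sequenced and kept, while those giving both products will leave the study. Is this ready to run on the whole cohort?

One nanogram of a 450 bp amplicon is about two billion copies, so a matched inner primer should give a visible band in roughly ten cycles and plateau soon afterwards. The remaining thirty cycles add little to the wild-type signal, but they give inefficient reactions time to catch up.

That matters because Cas9 cuts three bases from the PAM. A small indel leaves most of your forward primer's binding site intact and changes only the last few bases. Such mismatches slow ordinary Taq without reliably stopping it, especially when annealing three degrees below the Tm. Once a mismatched primer is extended, subsequent copies carry a perfect binding site. Even if only one template in a million is misprimed, you get about two thousand molecules that can amplify normally. I would therefore expect many true knockouts to give both bands and be discarded, although results differ between labs on how readily small-indel alleles amplify in ordinary Taq mixes.

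Your controls would not reveal this. The wild-type reaction would be positive, the water would be negative, and the duplicates would agree. Sequencing only the keepers protects against keeping the wrong mouse, but never tells you that you rejected the right one. Poor cutting is a lesser worry with a validated guide, and your first gel already catches failed DNA preparations.

You could dilute the template and cut the cycle number, but the right window would vary with the indel, and your founders will carry many different ones, often as mosaics. Calibrating that is probably more work than sequencing 70 products you already have. You also get a free cross-check, since Tyrp1 loss turns a black C57BL/6J coat brown, although colour alone cannot exclude residual wild-type alleles.

I am confident this is not ready to decide which pups leave the study. Drop the nested reaction, Sanger sequence the outer product from every pup, and deconvolve the mixed traces. Keep all brown or patchy animals until their genotypes are resolved, and confirm the chosen alleles in the offspring, since ear traces can miss rare wild-type cells and large deletions.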